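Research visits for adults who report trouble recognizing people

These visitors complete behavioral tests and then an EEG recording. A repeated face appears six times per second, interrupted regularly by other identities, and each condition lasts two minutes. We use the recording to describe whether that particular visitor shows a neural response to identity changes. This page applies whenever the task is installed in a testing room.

1. Set face height to at least 0.117 times the viewing distance, or about 6.7°. Detection gains little beyond this. At 3°, roughly six in seven typical adults miss significance at one or more of five positions, which could be mistaken for impairment.
2. Record with fixation on each eye, just below the nasion, on the nose and on the mouth. Smaller faces are no dependable substitute for varying gaze. For a shortened visit, use the position below the nasion as a provisional compromise.
3. Sum spectral segments around the identity harmonics, leaving out multiples of 6 Hz, and pool occipitotemporal channels. This gathers a response spread over several frequencies.
4. Require (target amplitude − noise mean)/noise SD > 1.64. Use about 20 surrounding bins, dropping the adjacent and two most extreme bins to limit contamination.
5. Treat the 6 Hz peak only as a synchronization check, because it persists when faces are too small.
6. Repeat failures at other positions before describing discrimination as weak. Our expectations come from typical young adults, so check them in age-matched controls.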